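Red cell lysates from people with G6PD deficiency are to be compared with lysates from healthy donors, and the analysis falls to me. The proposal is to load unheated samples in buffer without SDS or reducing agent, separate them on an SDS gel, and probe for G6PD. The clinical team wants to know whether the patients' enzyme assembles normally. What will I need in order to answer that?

Purified wild-type human G6PD made in bacteria travels largely as monomer on these gels, and some severe variants shift toward a slow dimer while having little activity. So I cannot assume that plenty of dimer means a patient's enzyme is well assembled. Findings vary from lab to lab even with pure protein, and the readout has yet to be validated in lysates. My controls have to establish what the bands mean.

First, I will test purified wild type and a known Class I variant. Each goes at 850 nM into 50 mM Tris (pH 7.4) with 150 mM NaCl for 30 minutes at 23 °C. I will add Laemmli buffer lacking SDS and reductant, load immediately without boiling, and blot. I will also assay both proteins.

Second, and most important, I will repeat the comparison with donor lysates and lysate carrying a known severe variant, all stored and prepared alike. I will load equal hemoglobin and include boiled, reduced aliquots to see how much G6PD each contains, since a faint band could simply mean less enzyme.

Third, I will use unsaturated exposures to measure the monomer and every band near 116 kDa individually, dividing each by the total G6PD signal in its lane. One box around the whole dimer region could bury a change in the slowest band. I need at least three repeats.

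Fourth, I will measure activity in every lysate, including those that look like the donors'. Most milder variants resemble wild type on the gel when purified, so an unremarkable lane clears nobody.

If the severe lysate reproducibly shows extra slow dimer and reduced monomer, I will report that pattern in patients as a suspected defect, alongside their activity. If it matches the donors or shifts the opposite way, I will base the comparison on activity, heat stability and size-exclusion profiles.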